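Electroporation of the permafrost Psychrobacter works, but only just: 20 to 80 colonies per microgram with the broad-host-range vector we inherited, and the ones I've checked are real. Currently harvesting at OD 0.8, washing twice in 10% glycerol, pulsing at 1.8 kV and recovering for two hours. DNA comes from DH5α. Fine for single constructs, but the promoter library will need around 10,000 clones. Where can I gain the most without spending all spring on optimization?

Your biggest likely gain is in the DNA source, because restriction of DH5α DNA can cost orders of magnitude. Miniprep the vector from one of your Psychrobacter transformants, check it on a gel, and electroporate 100 ng alongside equal amounts from DH5α and a dam/dcm-negative E. coli.

- If the unmethylated DNA wins, the strain is attacking E. coli methylation. Build the library in DH5α and passage the pool through the dam/dcm-negative strain.
- If only the Psychrobacter DNA wins, the strain's own methylation is probably protective. Conjugation is then the quickest route, since DNA enters single-stranded and partly escapes restriction. Methylome sequencing to identify sites to remove is the slower alternative.
- If all three are similar, work on the cells and pulse.

For the cells, harvest at OD 0.3 to 0.5, wash three or four times, and concentrate at least 100-fold. Compare 10% glycerol with 300 mM sucrose, using fresh cells at 12.5, 18 and 22 kV/cm (1.8 kV is only 9 kV/cm in a 2 mm cuvette). Add medium immediately and compare two hours of recovery with four to six at the strain's preferred temperature, since two may be less than one doubling. Overnight recovery can inflate counts with siblings.

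If your vector has an oriT, try a mating that same week. Mix washed WM3064 donors 1:1 with recipient, spot overnight at 20 to 25 °C on medium with 0.3 mM DAP, and select without DAP. If it lacks one, adding it is a single cloning step.

I would give this two weeks. At 1,000 colonies per microgram, ten to twenty pulses of 0.5 to 1 µg will give you 10,000 clones. If you remain well below that, go with conjugation. Either way, use plasmid purified from the pooled E. coli library rather than ligation mix. If 10,000 means distinct variants, collect about 30,000 colonies for 95% coverage, assuming an even pool.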